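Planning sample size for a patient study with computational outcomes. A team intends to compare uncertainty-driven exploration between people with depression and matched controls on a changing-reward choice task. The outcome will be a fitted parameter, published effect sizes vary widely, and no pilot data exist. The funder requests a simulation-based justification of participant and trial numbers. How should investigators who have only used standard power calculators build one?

Simulate the whole study repeatedly and count how often the planned analysis detects the smallest group difference worth finding, perhaps 0.4 standard deviations. A standard calculator gives about 100 per group for 80% power, which is a floor because fitting adds noise.

Use a Kalman filter learner with an uncertainty bonus, choice noise and stickiness. Model stickiness as a decaying trace of past choices, since repetition beyond the previous trial can resemble uncertainty avoidance and could distort the group difference. Draw parameters from published fits or open data, shift the patients' bonus, generate choices, refit and test. Cross 100, 150 and 200 per group with 150, 300 and 450 trials, running about 500 replicates each with fast penalised likelihood fits.

Report power curves for effects of 0.3 to 0.5, parameter recovery and false positives when only choice noise or the trace's weight or update rate differs. Choose the cheapest design reaching 80 to 90% power, then add about 15% for exclusions.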